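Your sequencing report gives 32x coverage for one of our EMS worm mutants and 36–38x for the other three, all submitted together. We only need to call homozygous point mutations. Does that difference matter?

No, that difference doesn't matter. At 32x you are comfortably covered for homozygous point mutations, for which about 20x is usually enough in C. elegans. A spread of 32x to 38x is ordinary variation from library quantification and pooling, so there is no need to top up or resequence.

Run all four through the same pipeline with the same filters. Reasonable starting values are at least 8 to 10 reads at the site, mapping quality of 30 or more, and at least 90% of reads supporting the variant. Subtract anything found in your parental strain or, if you haven't sequenced it and the mutants are independent, anything shared by all four. Then prioritise coding and splice-site changes, looking first at the G to A and C to T transitions typical of EMS without discarding the rest. Different mutations in the same gene in two similar mutants would be an especially good lead.

If a mutant yields no convincing candidate, look through its mapped interval or likely genes in IGV. Any of the four can have a poorly covered exon, and EMS occasionally makes deletions that a point mutation caller will miss.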